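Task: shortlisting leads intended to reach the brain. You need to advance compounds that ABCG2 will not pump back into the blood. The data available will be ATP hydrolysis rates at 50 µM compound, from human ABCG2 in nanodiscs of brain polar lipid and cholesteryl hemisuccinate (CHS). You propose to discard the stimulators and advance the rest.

Possible fault: A pumped compound can pass this filter. Topotecan is an ABCG2 substrate and stimulates the enzyme in liposomes at 50 µM, but the same concentration lowers activity in MSP1D1 discs with 4:1 brain polar lipid to CHS. Your leads may or may not do likewise.

Cause: The mechanism remains open. Slower closure of the transporter and displacement of stimulatory CHS are both candidates.

Action: Take each lead that lowers the rate through these steps.

1. Prepare ABCG2 liposomes with brain polar lipid and cholesterol at 4:1, and lipid and protein at 100:1, both by weight.
2. Assay hydrolysis at 37 °C in 2 mM ATP and 10 mM MgCl₂, with and without 50 µM lead. Compare liposomes only with liposomes.
3. Measure entry of the lead itself with and without ATP, including estrone-3-sulfate as a positive control. Validate the assay for your lead, because a negative result alone does not show that it escapes the pump.

Decision: Flag leads with ATP-dependent uptake as efflux risks, and advance none solely because it lowered the disc rate.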